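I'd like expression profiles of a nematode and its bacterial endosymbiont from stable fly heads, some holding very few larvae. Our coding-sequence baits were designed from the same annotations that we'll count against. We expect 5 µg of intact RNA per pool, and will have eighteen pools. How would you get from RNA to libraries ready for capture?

People usually worry about genes missing from the panel, but your matching annotations cover that.

The real decision is whether one purification can serve two dissimilar targets unaided. When most of a mixture is unwanted, enough may follow one target through to swamp it, even though the other emerges clean. For you, a common library risks spending the worm's reads on rRNA and losing its low-level transcripts, especially in pools with few larvae.

The worm may need poly(A) selection as well as capture. From total RNA, budget for just 20-30% of its mapped reads being countable, compared with about half after selection and 90% for the bacterium. The gap has no established explanation, and other groups get mixed results, so verify it locally.

Divide each extract before library preparation. Capture the worm from a poly(A)-selected portion and the bacterium from an unselected one. Run the poorest pool first, align to all three organisms with multimappers included, and measure the rRNA. Then order reads equal to desired counts / (target-mapped fraction × coding fraction), plus a margin for duplicates.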